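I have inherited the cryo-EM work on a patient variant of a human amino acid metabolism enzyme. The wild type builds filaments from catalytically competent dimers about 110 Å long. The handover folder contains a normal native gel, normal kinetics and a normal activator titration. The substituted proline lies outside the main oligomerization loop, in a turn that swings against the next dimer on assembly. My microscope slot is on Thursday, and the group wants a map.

What will actually be in the ice? That turn moves during assembly, so I count the proline as an interface residue. This matters more than anything in the folder. Free dimers could account for both the kinetics and the titration, and gel bands cannot promise me long filaments after freezing. If I set up only a tracer, I might discard a perfectly good grid of dimers.

Before Thursday I will run thermal unfolding on the variant, the wild type and a nonpolymerizing construct, if we have one. A negative value for variant Tm minus wild-type Tm would add to my suspicion, though it might only reflect a less stable domain.

Either way, my first job will be blob picking at about 110 Å with a box near 200 Å, plus a larger pick for dimer pairs. Helical symmetry stays off.

There is too little precedent to predict the populations. I will freeze wild type in the same buffer at the same concentration, inspect raw images and reference-free classes, and trace variant filaments only if I see some.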